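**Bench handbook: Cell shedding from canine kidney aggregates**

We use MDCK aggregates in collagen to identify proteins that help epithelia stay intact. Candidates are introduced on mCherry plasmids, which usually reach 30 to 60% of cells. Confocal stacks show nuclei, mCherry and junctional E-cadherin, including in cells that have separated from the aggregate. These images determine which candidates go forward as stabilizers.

A quick red-versus-unlabeled comparison could advance a disruptive protein as a stabilizer. If expression drives adjacent cells out, the red cells look protected while total shedding rises.

1. Prepare separate mCherry-only aggregates of similar size and transfection efficiency. This matters most, because every cell in a test aggregate is potentially exposed.
2. Log each cell's color and location (interior, edge or detached), since responses can depend on both.
3. Compute the detached fraction for all, red and unlabeled cells, and subtract the corresponding mCherry-only fraction from each. Differences tolerate controls with no shedding.
4. Compare junctional E-cadherin likewise, holding location and imaging settings constant. Never normalize to unlabeled neighbors, whose junctions may have weakened. Add vimentin and N-cadherin to catch partial transitions.
5. Summarize by independent transfection, using pilot variability to set replication. Judge candidates first on the all-cell difference, which shows their net effect.
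6. Confirm changes in unlabeled cells by mixing tagged, never-transfected cells with test or control transfectants, because faint or lost expression can imitate a neighbor response.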